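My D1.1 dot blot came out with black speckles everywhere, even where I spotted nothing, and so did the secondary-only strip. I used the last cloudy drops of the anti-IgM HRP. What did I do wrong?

Those cloudy last drops are almost certainly the culprit. Aggregated HRP conjugate collects at the bottom of the vial and sticks all over the membrane, and speckles on your secondary-only strip show that D1.1 isn't responsible.

For the next attempt:

1. Use a fresh vial of anti-IgM HRP, since cloudiness can also mean microbial growth.
2. Spin it at 10,000 to 15,000 g for five to ten minutes at 4°C and pipette from the top. Dilute just before use, starting around 1:5,000 for ECL if you have no established dilution.
3. Make fresh, fully dissolved blocker, as undissolved particles are the next likeliest cause. Filtered 1 to 3% BSA in PBS works well. Leave out azide, which inhibits HRP.
4. Wash in a clean tray, four times for five minutes each. If you are spotting gangliosides, omit Tween, which can strip them, and keep the pH near neutral to protect the O-acetyl group.

Before spending more sample, take a blank scrap of membrane through blocking, the new secondary and substrate. If it is clean, repeat the blot on fresh membrane, because the old speckles rarely wash off. If it still speckles, pass the diluted secondary through a 0.2 µm low-binding filter and replace the buffers. Aliquot the new conjugate to avoid repeated freezing and thawing.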